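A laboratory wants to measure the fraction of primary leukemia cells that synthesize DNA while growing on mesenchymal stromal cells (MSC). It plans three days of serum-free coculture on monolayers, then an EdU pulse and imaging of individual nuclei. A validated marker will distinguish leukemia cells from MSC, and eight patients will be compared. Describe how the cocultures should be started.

Model answer: Dividing MSC might seem likely to inflate the fraction, but the marker excludes them. The weak point is that scoring single cells requires their living foundation to remain flat after they are added. If it contracts into clumps, only the cells left outside are scored, and these may be unrepresentative.

Leukemia cells introduced in fresh medium can detach MSC in this way, for reasons still unknown. The labelled fraction could err in either direction, creating false differences between patients.

The cells should therefore be introduced in MSC-conditioned medium, which reduces detachment. Separate MSC dishes, about 70% confluent, are rinsed and kept in serum-free medium for three days. That medium is centrifuged and used immediately, undiluted, to suspend the thawed cells. Each well retains its medium and receives half that volume of suspension. Any effect on DNA synthesis should be checked against fresh medium on intact layers, and cultures that detach strongly should be repeated.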